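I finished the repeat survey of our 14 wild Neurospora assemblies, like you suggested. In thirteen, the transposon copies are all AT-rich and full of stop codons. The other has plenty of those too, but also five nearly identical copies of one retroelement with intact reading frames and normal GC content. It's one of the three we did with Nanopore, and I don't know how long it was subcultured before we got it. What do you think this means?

That strain probably carries a retroelement that is active, or recently was, and has so far escaped RIP. The precedent is Tad, a LINE-like element active in the Adiopodoumé strain, so compare yours with it first.

RIP only operates during the sexual cycle, so the copies could have multiplied since the last cross, either in nature or during subculture. Alternatively, the strain may have lost RIP, since the old relics only show that its ancestors had it. Wild isolates can be largely RIP-deficient, as the natural rid mutant Mauriceville (FGSC 2225) is.

Before building on this, check that each copy has normal coverage and individual reads spanning it into distinct Neurospora flanks, which excludes contamination and assembly duplicates. Target-site duplications and empty sites in the other strains would support recent insertion. Also map raw reads from all 14 to the element, because short-read assemblies often collapse or drop young repeats, and this strain may not be unique.

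If it holds up, inspect rid and dim-2, cross the strain to Oak Ridge and sequence the copies in a dozen or so late-shot progeny. Fresh C-to-T changes in them mean RIP works, while none would justify testing a tandem-repeat reporter in that strain. RIP acts in each nucleus before fusion, so changes on Oak Ridge chromosomes don't show that your isolate is proficient. Freeze a stock now, and ask for the earliest deposit of the isolate, since different insertion sites would point to movement in culture.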